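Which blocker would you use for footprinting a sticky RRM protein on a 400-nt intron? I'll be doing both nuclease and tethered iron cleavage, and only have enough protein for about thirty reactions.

I'd use yeast tRNA at about 50 ng/µl, plus 0.01% NP-40 to limit losses on plastic. Both suit nuclease and tethered iron cleavage. Mix the tRNA with your intron before adding protein.

Spend four reactions on a gel shift at 0, 10, 50 and 200 ng/µl, and take the highest level that preserves a discrete complex. Optimise nuclease doses without your protein but with tRNA present, since it is also a substrate.

If smearing persists, try heparin at 5 to 50 ng/µl, though it can strip RRMs and inhibit reverse transcriptase. Nuclease-free BSA at 50 µg/ml is better if the trouble is adsorption to tubes.

For the iron reactions, minimise glycerol carryover, ideally below about 0.5%, because it scavenges radicals. About 9% nuclear extract may give clearer cuts, probably because its proteins cover weak sites. Test with and without it against matched mocks, starting near 1 µM conjugate and 0.1 µM RNA. Omit extract from nuclease reactions, where its proteins leave their own footprints.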